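An hour in warm brine can change the verdict on cohesin, a protein ring that encircles DNA. After cold washes alone, partly loaded DNA stays attached and gets counted as finished. Warmth releases it, while fully loaded DNA largely remains.

Parasitologists meet a similar surprise when they stain drug-treated liver flukes. Worms that lie perfectly still, and would be recorded as dead, can prove to be alive days later. In both fields, reaching a milestone is mistaken for completing the journey.

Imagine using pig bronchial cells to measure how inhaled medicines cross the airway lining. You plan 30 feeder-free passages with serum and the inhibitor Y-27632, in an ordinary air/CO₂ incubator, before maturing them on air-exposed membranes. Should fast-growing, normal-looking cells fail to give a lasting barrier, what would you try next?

Healthy growth is another milestone, and cells can reach it without being able to finish. Like retained DNA or a motionless worm, it earns too much credit. You might acquit the growth phase and spend months adjusting maturation.

For these cells, the trouble lies in prolonged growth at atmospheric oxygen, although no one knows how it acts. Their layers almost always break up, even when matured in low oxygen. A stricter assay alone therefore won't suffice, and you need new cells.

Start a fresh isolation and expand it entirely at 2% oxygen. Switch to ordinary oxygen for maturation, continuing Y-27632, and verify that electrical resistance holds through three weeks before testing any medicine.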